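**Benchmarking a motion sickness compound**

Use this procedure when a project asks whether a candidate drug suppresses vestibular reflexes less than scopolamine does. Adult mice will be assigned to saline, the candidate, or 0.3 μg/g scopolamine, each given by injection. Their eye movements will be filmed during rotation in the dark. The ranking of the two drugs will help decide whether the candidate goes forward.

The scopolamine arm puts the benchmark at risk, because routine pilocarpine drops, on anecdotal evidence, leave those pupils too large to track.

1. Add topical brimonidine 0.2%/timolol 0.5% to pilocarpine, since this allows tracking at that scopolamine dose.
2. Pilot full sessions with each drug, because performance with the candidate is untested. Record pupil size, lost frames, alertness and temperature, and check saline gain against pilocarpine alone on separate days. Adjust and repeat if anything suffers.
3. Give all three arms identical drops before ranking the drugs, so that eye treatment cannot differ between them.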